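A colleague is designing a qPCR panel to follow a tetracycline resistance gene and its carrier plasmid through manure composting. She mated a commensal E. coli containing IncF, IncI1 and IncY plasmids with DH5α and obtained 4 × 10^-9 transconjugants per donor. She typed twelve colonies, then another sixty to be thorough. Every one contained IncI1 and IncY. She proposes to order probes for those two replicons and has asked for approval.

The order should wait, because the targets rest on one recipient. Transfer this rare may involve transposition or plasmid fusion, and different recipients can yield different products, even when both are recA⁻ E. coli and their transfer frequencies match. The extra sixty colonies share any bias in the first twelve. The panel could therefore miss a carrier.

1. Most importantly, redistribute the effort. Grow four independent donor cultures and mate each in parallel with counterselectable DH5α, HB101 and a non-K-12 laboratory strain.

2. Test 20–30 colonies per recipient, drawn from all matings, for the gene and all three replicons. Finding a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, or 29 for 10%, within that recipient only. Keep the counts separate and bring in a fourth strain if they conflict.

3. Compare plasmid sizes and digests with the donor's. A slightly larger plasmid that has acquired the gene suggests transposition, while two replicons on one molecule indicate fusion. A single replicon may still have needed a helper to get there.

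4. Transform each kind of product into the same plasmid-free host, then mate it into a shared recipient and the one it came from. A steep rise suggests that a rare rearrangement created an efficient carrier, which deserves a probe. No transfer suggests helper dependence. Dividing the first-round frequency by the conjugative plasmid's own frequency approximates the rearrangement frequency.

5. Test the original resistance plasmid alone, with the suspected helper, and with a transfer-defective helper. Transfer only with the intact helper establishes dependence. Give detection limits for the negatives.

The recipient effect has limited support and has not appeared consistently across laboratories, so step 2 is her check on whether it applies. She should then cover every carrier found, without assuming that their shares on plates predict their shares in compost.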